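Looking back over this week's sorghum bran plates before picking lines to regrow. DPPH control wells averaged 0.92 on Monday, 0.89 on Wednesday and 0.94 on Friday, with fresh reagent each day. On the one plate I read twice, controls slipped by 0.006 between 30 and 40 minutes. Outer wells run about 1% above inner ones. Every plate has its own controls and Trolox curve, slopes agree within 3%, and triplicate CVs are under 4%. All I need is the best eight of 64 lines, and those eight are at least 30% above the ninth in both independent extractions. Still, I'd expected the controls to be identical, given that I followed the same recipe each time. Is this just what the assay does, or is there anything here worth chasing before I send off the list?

This is normal assay variation, so send the list. Your controls differ by only about 3% either side of their mean, which small differences in weighing, dissolving and pipetting fresh DPPH easily explain.

1. The daily differences are accounted for by each plate's own controls and Trolox curve, and your slopes agree well.
2. The 0.006 drop is under 1% of the signal and is ordinary slow fading.
3. The 1% edge effect is too small to change which lines you select.

A gap of at least 30% in two independent extractions is far larger than any of these effects or your triplicate scatter. Nothing needs repeating before you regrow those eight.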